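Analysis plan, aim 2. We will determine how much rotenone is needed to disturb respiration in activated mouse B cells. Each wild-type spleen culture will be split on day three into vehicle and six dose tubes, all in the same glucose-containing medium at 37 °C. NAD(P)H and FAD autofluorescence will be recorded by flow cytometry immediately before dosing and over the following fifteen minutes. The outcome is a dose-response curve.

Calculate FAD/(NAD(P)H+FAD) from live-cell median intensities, and read a fall as inhibition of respiration. Rotenone blocks NADH oxidation at complex I, so NADH accumulates and enlarges the denominator.

That interpretation would be unsafe for cells that had developed with a lasting defect. B cells activated with impaired mitochondrial DNA replication can retain near-resting NAD(P)H, giving them a higher ratio although they respire less. Such comparisons need resting controls, defined glucose conditions and an oligomycin challenge. Reports of that reversal are mixed, so anyone studying a chronic defect should check it in their own cells. Here, every dose series comes from one wild-type culture, and exposure lasts only minutes. The tubes share their entire activation history, so the standard analysis applies.

For each tube, we will subtract the predose ratio from the plateau ratio, then subtract the corresponding change in vehicle. We will fit this corrected change against log concentration, treating each mouse as one replicate. We will report the half-maximal concentration for the optical response, together with both fluorescence signals.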